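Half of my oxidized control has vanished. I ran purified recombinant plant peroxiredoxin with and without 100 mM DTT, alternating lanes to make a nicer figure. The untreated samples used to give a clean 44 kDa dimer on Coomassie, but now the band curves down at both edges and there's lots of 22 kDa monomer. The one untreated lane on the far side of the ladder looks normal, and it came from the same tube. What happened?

DTT almost certainly diffused from the neighboring lanes and reduced the disulfide-linked dimer. It reaches the lane edges first, hence the downward curves, while the normal lane beyond the ladder shows that your stock is fine.

Rerun with treated and untreated samples in separate groups, divided by the ladder and two lanes of nonreducing sample buffer. Load the reduced samples last and start promptly. Dropping to 10 to 20 mM DTT also helps and is ample for purified protein.

If you want alternating lanes, reduce with 10 mM DTT, then add 50 mM NEM for 15 minutes near pH 7 to consume it before adding nonreducing buffer. Give the untreated samples NEM too, which prevents disulfide scrambling during heating. Separate gels are the fallback if any curvature remains.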